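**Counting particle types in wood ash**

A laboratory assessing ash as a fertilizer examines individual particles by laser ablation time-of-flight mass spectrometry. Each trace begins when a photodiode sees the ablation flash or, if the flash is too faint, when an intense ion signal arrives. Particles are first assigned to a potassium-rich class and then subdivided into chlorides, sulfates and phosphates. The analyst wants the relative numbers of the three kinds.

A trace started by an arriving ion lacks that ion and all lighter ones. In ash, the missing line may be K⁺, which defines the parent class. Any subtype recognized through potassium alone then disappears, while those with accepted cluster peaks stay. Shares of the whole class are distorted, however strong the signals.

First establish whether this happens, since it cannot be assumed for a given instrument. Truncate flash-triggered traces just beyond potassium and classify them again. Equal survival of the subtypes makes a correction unnecessary.

Next, tally subtypes by trigger. If a fraction f of the class is flash-triggered, all k members of a subtype will be so by coincidence with probability f^k. Where the association is strong, take every count and ratio from flash-triggered traces only. For k subtype members among N such traces, the share is p = k/N, with standard error √[p(1−p)/N].

This assumes that all subtypes are equally likely to trigger the photodiode. Report the affected subtype's uncorrected share alongside it as a low estimate.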